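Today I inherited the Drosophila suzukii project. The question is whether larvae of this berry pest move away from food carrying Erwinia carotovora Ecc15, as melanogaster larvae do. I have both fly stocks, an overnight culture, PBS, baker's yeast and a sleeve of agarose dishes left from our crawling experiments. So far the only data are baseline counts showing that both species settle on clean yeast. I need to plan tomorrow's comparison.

Those spare dishes could make suzukii look indifferent, since even melanogaster stays on Ecc15 over agarose. The likely reason is that overnight bacteria must restart their metabolism to become repellent, and mixing them with yeast does not achieve that. So I'll pour LB agar and give each patch half an hour on it before adding larvae. I'll follow both species for at least 2.5 hours, including clean yeast on LB and contaminated yeast on agarose. If suzukii stays, that will mean something only where melanogaster leaves under identical conditions.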